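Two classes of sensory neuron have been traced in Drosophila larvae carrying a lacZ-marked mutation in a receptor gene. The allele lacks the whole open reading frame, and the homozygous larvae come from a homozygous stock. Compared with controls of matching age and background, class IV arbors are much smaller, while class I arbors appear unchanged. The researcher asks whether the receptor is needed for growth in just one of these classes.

Let normal protein supply be P, and let a mutant retain a fraction f. A neuron needing an amount T grows normally when fP ≥ T. With an intronic trap, splicing around the cassette can make f positive, so normal growth cannot distinguish a small requirement from none.

Here both mother and larva lack the reading frame, giving f = 0. Normal growth therefore implies T = 0 for this readout.

The ordinary comparison suffices. Average arbor area per larva, estimate each class's mutant-to-control ratio, and report selectivity if class IV is reduced while the class I confidence interval excludes meaningful shrinkage.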